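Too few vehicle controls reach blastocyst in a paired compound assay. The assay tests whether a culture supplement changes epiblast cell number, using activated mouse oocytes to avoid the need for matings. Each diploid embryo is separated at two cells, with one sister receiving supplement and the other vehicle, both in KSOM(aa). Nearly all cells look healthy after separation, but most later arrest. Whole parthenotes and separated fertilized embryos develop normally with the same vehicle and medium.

Most people would practice gentler splitting or add more embryos. Change the medium first. KSOM(aa) can sustain both comparison groups yet fail parthenote halves, so those controls do not clear it. Test SAGE 1-Step and another commercial single-step human IVF medium, each on about 25 split parthenotes from common activation batches, using vehicle only. Count pairs with two blastocysts at 72 hours, and size the assay from the lower confidence bound of that fraction. Because this failure is documented in only one laboratory, run your current medium alongside to confirm it.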